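Can identical treatment make a comparison unfair?

Consider two related proteins produced from the same plasmid vector. One accumulates poorly, yet changing vectors can bring them level. Possibly the untranslated start of the messenger RNA suits one coding sequence better than the other.

Or consider membrane-stripped zebrafish sperm, supplied with ATP to make their tails beat. A concentration that works without calcium can stop them in high calcium, though they beat there with less ATP. Nobody knows why the two interact.

In each case, a setting that suits one group makes the other seem incapable.

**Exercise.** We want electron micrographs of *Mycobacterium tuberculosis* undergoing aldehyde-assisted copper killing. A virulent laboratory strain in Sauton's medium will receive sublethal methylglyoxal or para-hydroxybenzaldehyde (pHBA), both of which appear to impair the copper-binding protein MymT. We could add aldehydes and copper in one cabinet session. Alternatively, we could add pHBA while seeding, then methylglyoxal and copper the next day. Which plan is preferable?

**Solution.** The aldehydes correspond to the two proteins or the two sperm samples, and the single session to the common vector or ATP concentration. Sharing a target need not mean sharing a best moment. In fact, one session disadvantages pHBA, so we could photograph relatively spared cells and label them sensitized.

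With sperm, one lower ATP level serves both groups. Here neither shared schedule serves both, because timing can invert each effect. pHBA increases killing when it precedes copper by a day, but apparently decreases it when they arrive together. Methylglyoxal increases killing alongside copper and decreases it when given beforehand.

Choose the second plan. Add 1.2 mM pHBA 24 hours early, then freshly diluted methylglyoxal to its own wells when all receive copper. Use several copper doses around 30 µM, and confirm sensitization by plating companion wells and matched controls after ten days.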